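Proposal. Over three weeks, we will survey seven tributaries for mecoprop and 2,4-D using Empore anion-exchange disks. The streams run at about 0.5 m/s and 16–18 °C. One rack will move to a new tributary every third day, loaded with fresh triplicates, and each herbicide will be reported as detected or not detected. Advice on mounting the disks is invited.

Review. Weeks of fieldwork in brisk currents made me ask whether the collectors would survive, since a sampler that deteriorates may yield nothing usable. Bare disks can begin failing structurally after about seven days in such water. The cause is unknown, but the problem belongs to prolonged exposure, and here each disk serves only three days. That falls within the one to four days suitable for bare screening. Nor is any average being calculated, so linear uptake is unnecessary.

Mount the disks bare and benefit from the faster uptake. Condition them with acetone, methanol, water, 1 M sodium hydroxide and water, keep them wet until immersion, and follow the proposed rotation.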